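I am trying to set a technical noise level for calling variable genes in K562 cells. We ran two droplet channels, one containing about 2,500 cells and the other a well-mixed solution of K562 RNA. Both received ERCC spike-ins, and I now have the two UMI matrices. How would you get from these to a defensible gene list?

Without biological variation, endogenous UMI counts are almost Poisson given droplet totals, whereas ERCCs can be far noisier. Fitting them would cost you real hits.

Strip the spike-ins from both matrices. Within each, use gene counts k and remaining totals N across n droplets to obtain M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Your noise level is simply V = M. Call genes against repeated Poisson(NM) simulations of V/M, controlling false discoveries.

Reports are not unanimous, so first see whether endogenous genes in your RNA-only channel follow that line.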